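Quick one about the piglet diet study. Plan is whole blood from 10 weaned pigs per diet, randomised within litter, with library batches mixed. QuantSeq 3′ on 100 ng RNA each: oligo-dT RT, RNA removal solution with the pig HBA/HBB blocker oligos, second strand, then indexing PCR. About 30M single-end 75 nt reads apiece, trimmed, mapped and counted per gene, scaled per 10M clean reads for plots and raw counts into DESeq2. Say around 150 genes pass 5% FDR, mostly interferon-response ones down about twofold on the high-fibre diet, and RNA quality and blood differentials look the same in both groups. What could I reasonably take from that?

You could reasonably conclude that the high-fibre diet lowers interferon-response gene expression in these piglets' blood by about half, relative to the other diet. Randomising within litter and mixing batches supports a diet effect, and the matching RNA quality and differentials argue against degradation or a shift in major cell types.

I did wonder about the globin blockers catching other cDNAs. That would need a close sequence match, though, and both groups get the same oligos, so any proportional loss would cancel in the fold change. It wouldn't produce a coordinated, diet-specific drop across many interferon genes with unrelated sequences. I'd report reduced interferon-response signalling in blood as the main finding.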